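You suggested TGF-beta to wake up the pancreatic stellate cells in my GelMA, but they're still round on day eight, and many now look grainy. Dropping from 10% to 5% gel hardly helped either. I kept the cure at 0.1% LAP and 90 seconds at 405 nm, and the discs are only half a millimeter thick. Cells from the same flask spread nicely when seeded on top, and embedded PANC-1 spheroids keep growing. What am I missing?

My best bet is that radicals from LAP plus light are killing the cells, so TGF-beta won't rescue them. Stellate cells can die at cures usually considered gentle, and graininess fits. Cells seeded on top never meet the radicals, and PANC-1 spheroids tolerate much more. Lowering the GelMA left that exposure in place.

Run live/dead on the current discs, since granules could also be the lipid droplets of quiescent cells.

Next time, boost their antioxidant defenses with 5 mM neutralized N-acetylcysteine in medium for two hours at 37 °C before harvest. Wash three times with PBS, since antioxidants in the precursor can hinder gelation. Stain treated and untreated gels on days one and seven, alongside cells mixed with precursor, left unlit, washed and plated.

- If only the cured cells die, also reduce the dose, since protection is partial even at 0.01% (w/v) LAP and uncertain above that. Try 5% GelMA with 0.01%, 0.05% and 0.1% LAP for 20, 40 and 60 seconds at a measured 10 mW/cm², and keep the gentlest cure that holds overnight at 37 °C. The lowest LAP may need 10% gel.
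- If the unlit cells die too, check precursor pH and osmolarity, and get cells from harvest into medium within about 20 minutes.
- If they're alive but round after a week, the network is probably too tight. Shorten the cure, use GelMA with 40 to 60% substitution, or blend in 1 mg/mL collagen I.

Seed around 2 million cells/mL, since sparse cells spread poorly. Healthy cells should form networks without TGF-beta, so add 2 to 5 ng/mL only if you want activation. Include a 2 mg/mL collagen I gel, where healthy cells should spread within three days. It doubles as your fallback.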